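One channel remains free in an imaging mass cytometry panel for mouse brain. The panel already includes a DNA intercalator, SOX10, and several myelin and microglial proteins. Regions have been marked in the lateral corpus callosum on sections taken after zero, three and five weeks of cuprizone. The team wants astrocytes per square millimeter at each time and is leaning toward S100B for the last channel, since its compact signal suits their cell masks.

The regions are lateral, where S100B can leave about a third of astrocytes unlabeled, despite performing well at the demyelinating midline.

A mask is called an astrocyte only if it contains the marker. Hence observed density equals true density times coverage, assuming accurate scoring. A time course then reflects cell number only if coverage holds steady, so coverage must decide the channel.

To estimate it, a second marker must expose what the first misses. Run GFAP, S100B, SOX10 and DAPI immunofluorescence on adjacent sections at every time point, matching the lateral position. Count SOX10-negative cells carrying GFAP alone (G), S100B alone (S) or both (B). With T = G+S+B, S100B captures at most (S+B)/T and GFAP at most (G+B)/T, since T omits astrocytes lacking both. Existing evidence is too sparse to replace this measurement.

Assign the channel to whichever stays high throughout, probably GFAP, or else validate ALDH1L1. For GFAP, score perinuclear signal continuous with a cell body, checked by blinded manual counting. Report marker-positive density and verify changes independently, as reactive cells upregulate GFAP.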